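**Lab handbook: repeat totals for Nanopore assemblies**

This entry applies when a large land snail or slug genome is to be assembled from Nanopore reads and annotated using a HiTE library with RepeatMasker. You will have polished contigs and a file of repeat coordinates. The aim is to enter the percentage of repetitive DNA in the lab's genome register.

1. **Run standalone Tandem Repeats Finder (TRF) on every such assembly.** In the long-read assembly of Deroceras laeve, RepeatModeler with RepeatMasker misses most tandem sequence, and HiTE does not close the gap. Both yield almost no satellites, whereas TRF adds upwards of a quarter of that slug's assembly. You can use a copy with interspersed repeats hardmasked as Ns to avoid recounting them.

2. **Archive the command.** Units longer than your maximum period go unreported, so the result has to be read alongside its settings.

3. **Merge TRF hits with each other and with RepeatMasker's.** Arrays can be called at multiple periods. Divide the merged length by assembly length for the total.

4. **Subtract RepeatMasker's full coverage, including simple and low-complexity hits.** This gives your assembly's own gain. How well the D. laeve result transfers to other species is uncertain, so never substitute it for this measurement.

5. **Register both numbers.** So that others can see each search's contribution, enter the merged total together with the TRF-only share.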